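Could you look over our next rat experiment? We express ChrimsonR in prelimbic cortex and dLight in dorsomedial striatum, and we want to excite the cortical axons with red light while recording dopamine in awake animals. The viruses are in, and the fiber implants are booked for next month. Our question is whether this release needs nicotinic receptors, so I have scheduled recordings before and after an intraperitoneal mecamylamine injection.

Change the implants to optofluid cannulas, which let you deliver drug where you stimulate and record. In mice, even 10 mg/kg systemically can spare dopamine driven by optogenetic cortical input while suppressing sensory responses, so your injection risks a false negative.

Record a baseline, infuse mecamylamine (2 µg/µL) at 0.06 µL/min for 10 minutes, and record again. Compare the percentage of the peak remaining with that after saline in the same rats. Losing a little over half is plausible, but these settings rest on limited mouse evidence, so pilot them first.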